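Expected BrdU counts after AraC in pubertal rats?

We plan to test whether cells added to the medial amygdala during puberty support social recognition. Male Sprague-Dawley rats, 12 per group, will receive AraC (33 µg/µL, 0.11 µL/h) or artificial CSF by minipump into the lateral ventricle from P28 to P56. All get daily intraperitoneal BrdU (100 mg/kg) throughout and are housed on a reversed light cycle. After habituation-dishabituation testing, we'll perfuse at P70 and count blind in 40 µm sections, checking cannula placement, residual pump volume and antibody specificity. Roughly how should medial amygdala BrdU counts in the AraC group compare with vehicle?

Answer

The answer depends on whether your two compounds end up in the same place. Intraperitoneal BrdU arrives through capillaries, so it labels dividing cells throughout the brain. AraC starts in one ventricle and has to get to them through CSF and tissue.

Your pump supplies about 3.6 µg per hour, or 87 µg a day, which is a credible antimitotic dose for cells near the ventricular wall. AraC is reasonably stable in solution, and your placement and residual volume checks should catch gross delivery failures. Rebound division after P56 is not a big concern for the counts either, because BrdU stops at the same time, although surviving labelled cells could still multiply. Labelling from DNA repair should be minor beside replication.

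Distance is harder to dismiss. CSF turns over within a few hours, carrying much of the drug away. What enters tissue is taken up by cells or cleared into blood as it diffuses, so concentration falls steeply over the first millimetre or so. The medial amygdala lies several millimetres from the infusion site. Its caudal part approaches the temporal horn and its surface faces the basal cisterns, but the former is off the main flow and the latter receive diluted drug. Moreover, many of its new cells are probably glia dividing locally, so silencing the subventricular zone would not cut off their supply. An empty pump and a perfectly placed cannula cannot establish exposure there.

My forecast is therefore medial amygdala counts close to vehicle, perhaps 70 to 100 percent of it and possibly indistinguishable with twelve per group, despite clear depletion beside the infused ventricle. I am moderately confident, since some drug could arrive from the brain surface. The risk is that you get a recognition deficit from lost olfactory or hippocampal neurons and credit it to the amygdala. Before committing the behavioural cohort, run a small pilot counting the medial amygdala and subventricular zone in the same brains.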